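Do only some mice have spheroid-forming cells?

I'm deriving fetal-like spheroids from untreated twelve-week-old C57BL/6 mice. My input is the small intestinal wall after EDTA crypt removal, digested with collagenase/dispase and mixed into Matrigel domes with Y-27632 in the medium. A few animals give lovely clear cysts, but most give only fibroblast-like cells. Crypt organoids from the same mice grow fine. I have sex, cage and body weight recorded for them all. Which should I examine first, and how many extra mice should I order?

Best answer: Hold the order, because your plating is the likeliest explanation. With this digest, direct embedding leaves around two mice in three unproductive, even with Y-27632. Give the cells a surface to attach to first, and nearly all animals should work.

Wash the pellet twice in basal medium with 2 mM EDTA, then twice in DPBS with 10% serum, spinning at 300 × g for five minutes each time. Take it up in liquid EGF/Noggin/R-spondin medium (ENR), with no gel in it. Pipette 250 µL onto 150–200 µL of already set Matrigel in a 24-well plate, and **incubate for an hour at 37°C before covering**. Then aspirate gently, set 100–150 µL Matrigel over the attached cells, and add 500 µL ENR plus 10 µM Y-27632. Move to basal medium after two days and look for cysts near day six.

Spreading may act as an injury signal that wakes quiescent cells, although that is unproven and the method comes from a single lab. Split your next digests between this and domes before blaming sex, cage or weight.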